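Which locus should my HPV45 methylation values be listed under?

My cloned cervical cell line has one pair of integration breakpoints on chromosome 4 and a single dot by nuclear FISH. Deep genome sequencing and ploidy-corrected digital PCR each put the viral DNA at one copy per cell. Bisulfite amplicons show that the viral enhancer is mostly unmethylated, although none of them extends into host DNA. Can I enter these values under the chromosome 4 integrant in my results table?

Most people would start by assigning the viral reads to the mapped integrant, and here that is right. It goes wrong in multicopy lines, where one breakpoint pair and one FISH dot can conceal a virus-only tandem array alongside the known virus-host repeats. Internal amplicons then pool both arrangements. You have confirmed a single copy by two methods, so your amplicons have just one source, even without reaching host DNA. Check bisulfite conversion, calculate methylated reads divided by total reads at each CpG, and list the values under chromosome 4.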